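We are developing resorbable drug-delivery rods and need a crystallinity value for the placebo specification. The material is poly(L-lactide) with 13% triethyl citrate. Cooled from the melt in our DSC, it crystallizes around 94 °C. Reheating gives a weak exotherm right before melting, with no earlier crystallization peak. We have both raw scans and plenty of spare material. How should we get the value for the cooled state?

Start by giving a spare piece the identical cooling program and taking its X-ray pattern without reheating it. You need to know whether it contains α or α′, because their melting enthalpies near your peak are about 106 and 81 J/g. Using the smaller one wrongly multiplies your answer by about 1.3.

Your scans cannot make that choice. Polyethylene glycol is known to let polylactide form α below 100 °C, where one ordinarily expects α′. Such blends can still show your kind of exotherm, because minor α′ grows quietly as they warm. Citrate may behave similarly, but that needs its own test.

Next, integrate the cooling specific heat above the liquid baseline, from the melt down to each temperature T in °C, and normalize to polylactide mass. If the pattern shows α, divide by 45.7 + 0.74T − 0.0011T². If it shows α′, replace 45.7 with 20.9. Specify the highest ratio, naming the form and calibration. Until then, treat the two results as bounds.

Assign any reheating growth separately, ideally from patterns taken while warming, and leave it out of the specification.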